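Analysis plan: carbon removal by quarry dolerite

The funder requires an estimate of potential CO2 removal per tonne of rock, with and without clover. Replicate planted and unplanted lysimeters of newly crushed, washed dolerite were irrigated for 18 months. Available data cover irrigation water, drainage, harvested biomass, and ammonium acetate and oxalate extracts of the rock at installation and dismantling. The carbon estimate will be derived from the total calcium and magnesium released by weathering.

A budget that adds final-minus-initial extractable cations could understate carbon removal or even make it negative. Newly crushed rock, however well washed, can yield more than weathered rock, probably because leaching removes reactive surfaces and fines. That difference does not measure secondary storage.

We will therefore base potential removal on minimum cation release, calculated as drainage export minus inputs plus biomass uptake. Initial and final extractable pools will be tabulated outside that sum. The clover effect will be estimated relative to unplanted lysimeters irrigated for equally long.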